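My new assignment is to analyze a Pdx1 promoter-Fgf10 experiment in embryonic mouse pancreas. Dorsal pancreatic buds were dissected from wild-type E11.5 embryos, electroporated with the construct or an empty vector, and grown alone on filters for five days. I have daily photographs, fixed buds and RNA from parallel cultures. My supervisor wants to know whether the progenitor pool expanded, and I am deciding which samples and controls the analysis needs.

In a whole transgenic embryo, this construct would send me to every lung lobe, because FGF10 apparently sustains early lung cells that briefly use the Pdx1 promoter. Here the DNA went into pancreatic buds after isolation, so no lung received it or shared the dish. The ordinary comparison is right. I'll confirm expression with transgene-specific RT-PCR, stain for progenitor and differentiation markers, and compare progenitor numbers against the empty-vector cultures, counting each bud as one replicate.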